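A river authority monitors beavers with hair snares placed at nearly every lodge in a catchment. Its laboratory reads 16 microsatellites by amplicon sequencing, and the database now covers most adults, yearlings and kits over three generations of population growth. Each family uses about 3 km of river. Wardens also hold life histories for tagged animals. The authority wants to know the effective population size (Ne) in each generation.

**1. Why not remove every close relative within 12 km before estimating Ne from sibling frequency?**

Fewer siblings should mean higher Ne, so a wide distance looks safe. Yet when almost everyone is genotyped, thinning beyond territory scale can lower the estimate, possibly by a third or more. It may discard settled breeders next door, or smaller samples may give smaller estimates when markers are few. Neither explanation has been tested, and the limited evidence comes from wolves, so beavers need their own check.

**2. How should the analysis run?**

Separate the samples by generation. Simulate pairs of known kinship from the allele frequencies to choose a first-degree relatedness threshold, such as 0.45. Remove one member of each such pair only when they were sampled within about 3 km. Run COLONY's full-likelihood method with a suitable mating system, keeping sample size of the same order as Ne.

Repeat at perhaps 1.5, 6 and 12 km, and report every estimate with its sample size. Use equally sized random subsamples to look for a sample-size effect. Differences between cutoffs must never be read as population change.

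**3. Which result deserves trust?**

Prefer the distance that tracks demographic Ne = (kN − 1)/(k − 1 + V/k) across generations. N is the number of territorial adults, while k and V are the mean and variance of lifetime offspring that establish territories, counted for completed lives. Because the population is growing, use each period's final years, which dominate the sample. Pack number is a rough substitute in European wolves, but lodge counts would need calibration.

For a further check, estimate linkage disequilibrium Ne within local genetic groups, each fitting inside a circle with a radius of twice the local mean dispersal distance. If FST is below about 0.2, sum these estimates and look for rough agreement with COLONY.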